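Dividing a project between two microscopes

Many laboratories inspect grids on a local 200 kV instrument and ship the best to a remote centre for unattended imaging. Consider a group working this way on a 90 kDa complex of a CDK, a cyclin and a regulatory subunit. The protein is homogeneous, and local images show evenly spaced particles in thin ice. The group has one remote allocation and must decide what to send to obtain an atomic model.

Attractive micrographs say little about whether particles supply enough different views. Small CDK–cyclin assemblies can adopt nearly a single orientation, giving a map that is blurred along that direction on any microscope. Asking the remote operator to tilt helps only partly. For one view, the sampled fraction of Fourier space is sin θ, or one half at a tilt of 30°, and the beam crosses more ice. Orientation should therefore be corrected in the specimen and confirmed before shipping.

Begin by obtaining the lysine-rich, 21-residue additive peptide that resembles the amino-terminal region of cyclin B1. Other peptides of like composition cannot be assumed to work. Prepare protein at about 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂. Working on ice, add any ligand and 200 µM peptide, withholding peptide from one aliquot. Place 4 µL on plasma-cleaned R1.2/1.3 holey gold grids at 5 °C and 100% humidity, blot for 1–2 seconds, and plunge.

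The local microscope now provides the decisive test. Acquire at least 500 movies per condition while running 2D classification and 3D refinement, and compare angular distributions and directional resolution. Ship only grids that combine broad coverage with unstreaked density. Experience with the peptide is still narrow, so this comparison is how one learns whether it helps a particular complex. Adequate untreated grids make it unnecessary. When both conditions fail, consider a construct without flexible domains, followed by detergent or tilting.

At the centre, request 300 kV, pixels of about 0.5 Å, an exposure of 70 electrons/Å² and 0.8–1.8 µm underfocus. Resolution near 2.3 Å is possible, but may take tens of thousands of movies. Finally, examine unassigned density, particularly in substrate-binding grooves, in case the additive has bound there.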